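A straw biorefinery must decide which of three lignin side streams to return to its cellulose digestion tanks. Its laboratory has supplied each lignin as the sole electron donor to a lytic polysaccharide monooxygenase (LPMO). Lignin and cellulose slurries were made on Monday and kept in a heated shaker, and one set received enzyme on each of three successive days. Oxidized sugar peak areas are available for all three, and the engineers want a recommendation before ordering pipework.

A ranking of donors is meaningful only when each has been handled alike, preferably by adding fresh lignin, cellulose and enzyme together. Here lignin source is confounded with waiting time. A warm day spent with cellulose before the enzyme arrives can lower the oxidized sugar yield even though nothing leaves the vessel, so Monday's stream may win merely by going first.

Small soluble phenolics appear to carry electrons from lignin to the enzyme, but soaking should not be relied on to stockpile them. The reason for the loss on standing is unknown. Washing offers no remedy, since soaked, washed lignin may support only traces of activity.

Repeat the ranking as follows.

1. Weigh each lignin and store it dry. Low molecular weight and abundant free phenolic groups mark promising candidates.
2. In one session, combine 10 mg/mL lignin, 2% w/v phosphoric acid swollen cellulose, buffer and 25 mg enzyme per gram of cellulose in replicate tubes. Retain both liquid and solids.
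3. Keep the time from wetting to enzyme addition short and identical. If anything is delayed, postpone the entire assembly.
4. Include no-enzyme and no-donor blanks and a 1 mM ascorbate reference, which should give more product and some additional peaks.
5. Shake for 24 hours at pH 5 and 50 °C, or under conditions suited to the enzyme.
6. Measure oxidized sugars by anion-exchange chromatography and rank the blank-corrected areas.

The evidence on timing is narrow and laboratories report mixed results, so check it with each stream. Run held and fresh replicates for equal times after enzyme addition, and divide the held corrected area by the fresh one. Allow a hold in the assay or the plant design only if this ratio is near or above one. The penalty may not apply in tanks supplied with another reductant or hydrogen peroxide.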